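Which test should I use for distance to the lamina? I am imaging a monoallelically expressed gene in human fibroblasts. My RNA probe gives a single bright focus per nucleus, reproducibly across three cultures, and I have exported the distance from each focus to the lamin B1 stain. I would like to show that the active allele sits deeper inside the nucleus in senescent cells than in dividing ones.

You could end up announcing that a gene relocated when only its RNA lies somewhere different. Even a bright, reproducible focus can be an accumulation away from either allele, and no significance test will detect that.

Run sequential RNA–DNA FISH on both cell states: preserve the RNA signal with tyramide, denature, then probe the locus in a second colour. Where both alleles are visible, calculate d = √(Δx² + Δy² + Δz²) from focus to nearest allele. If d is consistently within your resolution-based cutoff, test that allele's lamina distances. Failing that, label your plot "RNA focus position".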